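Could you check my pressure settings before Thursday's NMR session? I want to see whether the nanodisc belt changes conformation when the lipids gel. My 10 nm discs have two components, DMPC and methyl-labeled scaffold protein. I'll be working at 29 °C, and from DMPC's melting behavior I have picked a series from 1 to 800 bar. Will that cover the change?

Acyl-chain proton signals drop as lipids gel, at a pressure that depends on what is embedded among them. A transmembrane protein can raise that pressure by some 600 bar. Your only protein is the belt, which makes these ordinary empty discs, so your lipid-based plan holds.

Four degrees above melting, at roughly 60 bar per degree, puts the midpoint around 240 bar. Keep your range, advance in 100 bar increments with 15 minutes to settle, and compare the belt's methyl spectra on either side of the lipid inflection.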